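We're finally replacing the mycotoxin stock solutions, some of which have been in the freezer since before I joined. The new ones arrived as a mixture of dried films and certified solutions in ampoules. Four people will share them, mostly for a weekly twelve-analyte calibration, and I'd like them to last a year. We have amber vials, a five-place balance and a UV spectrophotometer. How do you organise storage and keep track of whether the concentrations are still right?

I'd keep individual master stocks that only one person handles, and give everyone single-use aliquots of a twelve-analyte mix. Evaporation and repeated opening are the main threats, so this makes a year realistic for most toxins.

To set them up:

- Leave ampoules sealed until needed and store them as certified. The expiry generally applies only while unopened.
- Dissolve films in their original vials, typically at 10 to 100 µg/mL, rinsing the walls thoroughly. Acetonitrile suits most, but fumonisins need 1:1 acetonitrile and water.
- Treat film masses as nominal unless certified. Assign concentrations by UV for aflatoxins, ochratoxin A, zearalenone and citrinin, using published absorptivities for the exact solvent. Fumonisins, T-2 and HT-2 need LC-MS comparison with a certified solution.
- Prepare the mix quarterly, weighing each addition and allowing for solvent density. Fill about 16 small amber vials with PTFE-lined screw caps, and store them upright at −20 °C with the masters.
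- Let vials reach room temperature and vortex before opening, then dilute calibrants fresh each week.

To track concentrations:

- Weigh each master before and after every withdrawal, at room temperature. Loss between uses is evaporation, so correct for small changes and investigate anything above about 1 to 2% of the solution mass.
- Repeat the UV spectra quarterly, remembering that degradation products can also absorb.
- Compare each new mix with the outgoing one using five alternating injections. Investigate differences above about 5%, or 10% for noisier analytes.
- At six and twelve months, check against freshly opened certified solutions, since mixes from the same master can drift together. Reserve those ampoules now.

Keep one shared log of lots, solvents, concentrations, weights and users, and chart an independent QC sample weekly. If one analyte drifts, add it separately on the day.

Before discarding the old stocks, run them against the new ones. That will explain any step change in your results.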